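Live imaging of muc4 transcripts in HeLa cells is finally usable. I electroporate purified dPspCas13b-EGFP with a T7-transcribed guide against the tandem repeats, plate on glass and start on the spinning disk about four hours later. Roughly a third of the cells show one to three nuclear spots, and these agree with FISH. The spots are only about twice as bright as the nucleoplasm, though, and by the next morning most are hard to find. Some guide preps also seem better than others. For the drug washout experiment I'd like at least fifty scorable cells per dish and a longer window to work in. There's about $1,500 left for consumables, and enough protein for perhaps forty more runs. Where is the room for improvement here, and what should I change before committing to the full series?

I'd switch to a synthetic guide with 2′-O-methyl and phosphorothioate protection on the first three nucleotides of the 5′ spacer, usually a few hundred dollars. Leave the 3′ direct repeat unmodified, since the protein must recognize it and changes there may interfere. Guide decay probably shortens your window, and T7 preps vary in quality and carry immunostimulatory 5′ triphosphates.

The gain in HeLa is uncertain, so spend about eight runs on a pilot:

- Compare it with your best T7 prep at 4, 8 and 24 hours, preassembling with 1.5-fold excess guide.
- Try full, half and quarter doses of complex, since unbound protein sets the background.
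- If many cells lack EGFP, adjust the pulse.

At your hit rate, tiling 200 cells should give fifty scorable ones. Include an untreated dish to separate fading from drug effects.

If spots still disappear overnight, start the drug earlier or stagger electroporations. For multiday imaging, use low-level stable expression of protein and guide.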